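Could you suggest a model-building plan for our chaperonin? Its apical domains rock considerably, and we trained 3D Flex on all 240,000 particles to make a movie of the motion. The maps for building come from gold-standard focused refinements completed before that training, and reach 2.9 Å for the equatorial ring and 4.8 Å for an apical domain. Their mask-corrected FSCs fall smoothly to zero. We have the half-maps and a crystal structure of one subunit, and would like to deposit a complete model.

You can build into these maps in the ordinary way. Extra caution is needed when a map is reconstructed through a learned deformation model shared by both halves, because that can introduce correlated noise which a tight mask hides. Your maps were finished before Flex was trained, with independently refined halves, so the deformation model contributed nothing to them. You need no additional control reconstruction or protective filtering on its account.

1. Take the overall resolutions from the corrected FSCs at 0.143, as usual. Calculate local resolution so that you know how much detail each part supports.

2. Sharpen each map and filter it according to local resolution. Check that the ring shows the side chains expected near 2.9 Å.

3. Divide the crystal structure into domains and fit each as a rigid body. Align the focused maps to your consensus reconstruction to put them in a common frame.

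4. Rebuild the equatorial ring residue by residue, using bulky side chains to confirm the register. Refine it in real space to 2.9 Å with standard geometry restraints.

5. Refine the apical domain against its own map to 4.8 Å, with secondary-structure and reference restraints. That resolution supports the fold and helix positions, but generally not individual rotamers.

6. Join the domains and inspect the hinges for clashes or strained geometry. Leave out loops that have no density, and note that the apical orientation represents one position within a range.

7. Validate the geometry and calculate a model-map FSC for each region. Its 0.5 crossing should lie reasonably near the corresponding half-map resolution.

8. Deposit the coordinates, maps, half-maps and masks, stating which map supported each region.

The movie can accompany the paper as an illustration of the rocking, and it gives you no reason to downgrade either resolution.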